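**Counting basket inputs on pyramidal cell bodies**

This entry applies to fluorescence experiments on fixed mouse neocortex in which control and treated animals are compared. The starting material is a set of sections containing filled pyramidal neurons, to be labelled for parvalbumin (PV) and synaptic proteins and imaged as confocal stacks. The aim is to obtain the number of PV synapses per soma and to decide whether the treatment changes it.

These images arise from a mixture of gephyrin-rich synapses, synapses with little or no gephyrin, and bystander boutons. Expect no detectable gephyrin at roughly 20–35% of verified somatic inhibitory synapses, or at about 60% of PV appositions with an intrabody. Requiring it undercounts and favours large boutons.

1. Label PV, VGAT, GABA-A receptor α1 and gephyrin alongside the fill, so that identification is independent of gephyrin.
2. Mark touching PV/VGAT boutons with gephyrin hidden. Vary the size cutoff, because strict limits preferentially exclude gephyrin-negative boutons.
3. Require α1 between bouton and soma to exclude bystanders. Set distances against shifted-channel controls, since this confocal rule needs validation.
4. Score gephyrin afterwards in every plane, so that small puncta are not missed. Check nearby dendrites to assess staining.
5. Report appositions, confirmed synapses and the gephyrin-positive fraction per cell and animal. Treatment may change each differently, so fixed corrections mislead.
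6. Verify some negative contacts by array tomography or serial electron microscopy, because the evidence is slim and results vary among laboratories.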